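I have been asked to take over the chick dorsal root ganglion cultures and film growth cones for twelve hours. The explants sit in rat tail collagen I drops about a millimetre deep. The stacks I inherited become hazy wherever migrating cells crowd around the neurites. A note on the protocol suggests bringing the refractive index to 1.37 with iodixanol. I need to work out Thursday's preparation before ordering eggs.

Above all, I must get the drops solid before adding iodixanol. Putting it in the master mix would save time, but it inhibits fibril formation until it is removed. Just 3% can leave collagen liquid, and I need (1.37 − 1.335)/0.0016, or roughly 22% w/v.

That behaviour is known for bovine collagen. I cannot be sure about rat tail, or about what soaking does to finished fibrils. I will make three blank drops tomorrow: plain, premixed, and soaked after setting. I will tip them to judge firmness, as transparency could fool me, and repeat that after twelve hours.

If the soaked drop holds, I will embed the ganglia in cold, neutralized, iodixanol-free collagen at 1x salt and allow 30–60 minutes at 37°C. Then comes isotonic 22% medium, with three changes about an hour apart, the last staying on for filming. I should also compare survival and neurite extension against untreated explants. My fallback is covalently crosslinked collagen, though the neurites might then have no fibrils to follow.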